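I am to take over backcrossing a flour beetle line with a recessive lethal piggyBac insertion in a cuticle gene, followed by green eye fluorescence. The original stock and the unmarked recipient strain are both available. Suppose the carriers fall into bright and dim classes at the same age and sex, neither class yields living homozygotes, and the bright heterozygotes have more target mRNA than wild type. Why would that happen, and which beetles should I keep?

My marker reports a transgene anywhere in the genome, so the two classes might be two insertions. That is known from one Drosophila mini-white stock, where a second insertion on the same chromosome separates during backcrossing and gives darker eyes. Both fly lines are homozygous lethal, and the wrong one has raised target mRNA. Why it rises is unknown, though compensating modifiers or the second insertion itself could be responsible. In beetles all this is only a possibility, and I can't assume that dim means correct. I need to test the locus.

First, I will keep bright and dim as separate lines, crossing carrier females to recipient males for at least six generations. Pooling could leave me with a mixture, and choosing one now could lose the allele.

Next, I will run three PCRs on DNA from single beetles. One pairs a transposon primer with a primer in the flanking cuticle gene, and detects my allele. One lies within the transposon and detects any copy. One amplifies an ordinary genomic site to show that the DNA is usable. The original stock and recipient strain go in as controls.

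If only some fluorescent beetles have the junction, I will first try rebuilding from single positive founders until brightness is uniform. If only the original stock has it, I will restart from there. If that lacks it too, I will check my primers and the stock's identity. A positive line could still hide a tightly linked or equally bright insertion, so I will try copy-number measurement or mapping if my conclusion requires excluding one.

Then I will compare mRNA and cuticle phenotypes with wild-type siblings. A true heterozygote can lose only about a quarter of its mRNA, so a small drop won't disqualify a line. I won't use a junction-negative fluorescent line as a neutral control. Both classes stay until the PCR is done, and I keep whichever has the junction.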